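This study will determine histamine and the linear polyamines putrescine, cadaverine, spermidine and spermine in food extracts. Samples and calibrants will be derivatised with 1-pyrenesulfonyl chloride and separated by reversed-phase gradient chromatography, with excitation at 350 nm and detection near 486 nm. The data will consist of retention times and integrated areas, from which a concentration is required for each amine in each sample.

Conventional processing assigns one peak to each analyte, which here risks discarding histamine products as impurities and counting one as cadaverine. Although linear polyamines yield single peaks, completely derivatised histamine can yield three well separated ones that share the doubly labelled mass and emit as excimers.

Because support for this pattern is narrow, assignments will be made locally. Each amine will be run individually and compared with a reagent blank from injection to the end of the gradient. A peak will be accepted if it increases with concentration and shows excimer emission. Where mass spectrometry is available, an ion near m/z 640 will confirm doubly labelled histamine.

Sample analysis will begin only when cadaverine and the histamine peak immediately following it have a resolution of 1.5 or better. The histamine response will be defined throughout as the sum of all its accepted areas.

If calibration slopes differ between spiked matrix and solvent, standard additions will be made before extraction, with concentration calculated as intercept over slope. Recovery will be reported from separate spikes.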